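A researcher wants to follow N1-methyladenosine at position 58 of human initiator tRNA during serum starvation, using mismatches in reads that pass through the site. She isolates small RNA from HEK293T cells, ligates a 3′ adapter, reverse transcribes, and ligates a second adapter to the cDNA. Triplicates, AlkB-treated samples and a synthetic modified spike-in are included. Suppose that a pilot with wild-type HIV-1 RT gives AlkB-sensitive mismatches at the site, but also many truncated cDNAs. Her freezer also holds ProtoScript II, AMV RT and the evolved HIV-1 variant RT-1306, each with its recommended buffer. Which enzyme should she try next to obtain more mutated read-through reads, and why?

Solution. The requirement is an enzyme that both passes m1A58 and leaves evidence of having done so. The methyl group blocks Watson–Crick pairing, so a polymerase must insert a nucleotide opposite a poor template and then extend from the resulting mispair. The pilot's AlkB-sensitive mismatches show that wild-type HIV-1 RT sometimes manages both steps, while the truncations suggest that it often stalls.

First consider whether something else explains the short products, since a new enzyme would not repair broken RNA. Position 58 lies only about eighteen nucleotides from the 3′ end, so the polymerase meets it before the modifications in the anticodon loop and D arm. Stops further along still report on the site. Folding or fragmentation could contribute, but her existing AlkB libraries already distinguish these from stops caused by methylation.

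Next compare the candidates. ProtoScript II is an M-MuLV derivative with reduced RNase H activity and improved thermostability, which helps with structure but leaves it prone to stopping at m1A. AMV RT also tends to terminate there. Because the second adapter is ligated to the cDNA, those products would enter the library without supplying the mismatches she wants. RT-1306 was evolved specifically to read through m1A and misincorporate at it. The buffers differ too, but she needs the best working reaction, so separating buffer effects from enzyme effects would not alter her choice.

Finally, starvation might change tRNA charging or abundance as well as methylation. Either could alter how many molecules are captured, but the mismatch fraction is calculated among reads covering the site, and neither favours another polymerase. That fraction need not equal the true occupancy, although the spike-in already provides a reference for the enzyme's response across libraries.

She should use RT-1306 in its recommended buffer, keeping her present controls. Some truncation will probably remain, but it is very likely to give the most mutated read-through reads of the enzymes available.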